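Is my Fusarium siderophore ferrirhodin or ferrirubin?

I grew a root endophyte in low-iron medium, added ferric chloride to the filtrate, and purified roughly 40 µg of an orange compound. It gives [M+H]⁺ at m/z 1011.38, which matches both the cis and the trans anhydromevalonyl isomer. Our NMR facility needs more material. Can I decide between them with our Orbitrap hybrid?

Most people would fragment 1011.38, but both ferric isomers give similar spectra. Take the iron out and they behave differently.

Try a portion first. Warm it in water with excess 8-hydroxyquinoline (60 °C, 30 minutes), extract five times with chloroform, and desalt the aqueous layer on C18. Select the protonated free ligand at 958.47 and fragment it in the trap at about 35% normalized collision energy, checking nearby energies too.

Ferrirubin's ligand (trans) ejects internal hydroxyornithine, 130.074 Da, without losing any acyl groups. Look for an intense 828.399 in a busy spectrum that includes 716.35. Ferrirhodin's ligand (cis) mostly drops successive 112.052 Da acyl groups, giving 846.42, 734.37 and 622.32.

Don't call trans from a small 828 peak, because cis makes some 828.410 by losing acyl plus water. Check the exact neutral loss at a resolving power near 100,000.

Few compounds underpin this rule, so report the geometry as assigned by MS/MS and run standards if your pattern falls in between.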